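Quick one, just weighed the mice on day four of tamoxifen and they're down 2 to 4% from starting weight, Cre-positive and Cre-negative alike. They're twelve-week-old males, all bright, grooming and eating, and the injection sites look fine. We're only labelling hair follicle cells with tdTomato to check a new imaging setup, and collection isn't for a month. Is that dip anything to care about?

No, a 2 to 4% dip is common during tamoxifen dosing and is close to normal daily variation. Tamoxifen, oil and handling can all reduce food intake a little, and seeing it equally in both genotypes fits that. With the mice bright, grooming and eating, I'd finish the course as planned. They usually regain the weight within a week or two of the last dose, well before your collection.

Weigh them at the same time each day through dosing and for a few days afterwards, then weekly once they're recovering. Some moistened chow on the cage floor helps if they slip further. I'd speak to the vet or animal care staff if loss approaches 10%, or your protocol's action limit if that is lower, or if any mouse becomes hunched, quiet or swollen around the abdomen or scrotum.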